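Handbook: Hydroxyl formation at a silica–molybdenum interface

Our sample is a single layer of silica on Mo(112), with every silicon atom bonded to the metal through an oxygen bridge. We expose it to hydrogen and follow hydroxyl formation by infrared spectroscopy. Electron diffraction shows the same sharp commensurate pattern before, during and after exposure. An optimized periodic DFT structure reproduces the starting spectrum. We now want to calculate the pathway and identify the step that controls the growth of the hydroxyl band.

Data like these arise when an oxide grows chemically attached to its support. The bridges hold the film over particular metal atoms, so the two lattices repeat together.

A weakly bound sheet is harder to model because its lateral position, or registry, is usually unknown and can shift a barrier by many tenths of an electronvolt. It calls for two pathways, one fully relaxed and one with the film's x and y coordinates fixed. Here the bonds establish the registry, and the unchanged diffraction pattern agrees. One ordinary relaxed pathway is appropriate.

1. Build every state from the optimized structure, using the coverage at which that step occurs, because neighboring adsorbates affect barriers.
2. Relax the film, adsorbates and upper metal layers. The bridges will keep the film in place while allowing local distortion.
3. Connect the states with nudged elastic band calculations. Confirm that each transition state has one imaginary frequency along the expected motion.
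4. Include hydrogen entry through the film and the escape of any volatile product, because endpoint energies miss these barriers. For hydrogen adsorption and desorption, use the highest point on the path as the transition state.
5. Repeat the corresponding steps on uncovered metal, so that you can identify the film's contribution.
6. Convert free energy barriers to rate constants with k = (k_BT/h) exp(−ΔG‡/k_BT), including site area and pressure factors for adsorption. Solve a single kinetic model at the experimental conditions.
7. Scale each step's forward and reverse constants together, which preserves its equilibrium. The steps that most change hydroxyl growth control the rate.
8. Compare the predicted growth with the infrared data, and compare apparent activation energies if you have several temperatures. Absolute computed rates are uncertain, so they need this check.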